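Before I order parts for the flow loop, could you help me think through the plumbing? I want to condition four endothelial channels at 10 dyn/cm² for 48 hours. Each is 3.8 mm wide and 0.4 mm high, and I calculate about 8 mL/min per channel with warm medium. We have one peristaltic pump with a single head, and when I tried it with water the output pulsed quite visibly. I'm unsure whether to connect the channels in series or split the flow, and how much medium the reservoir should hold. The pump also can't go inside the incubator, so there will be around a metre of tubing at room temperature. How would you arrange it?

I'd connect them in series. Your 8 mL/min is right, and every channel gets identical flow. Splitting needs 32 mL/min and matched resistances, so is mainly worthwhile if pressure differences matter.

- Run from reservoir to pump, warming coil, damper, channels and back.
- For the damper, use a sealed bottle with 20 to 50 mL of air above a submerged outlet. It also traps bubbles. Add more air if pulsing persists.
- Allow 30 to 40 mL in a reservoir with a sterile vent filter, plus priming volume.
- Use 1.6 mm bore silicone tubing, insulating the outside run and coiling two metres inside the incubator.

Equilibrate the loop overnight without cells, then check inlet temperature and flow by timed collection. With cells, ramp up over an hour or two.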